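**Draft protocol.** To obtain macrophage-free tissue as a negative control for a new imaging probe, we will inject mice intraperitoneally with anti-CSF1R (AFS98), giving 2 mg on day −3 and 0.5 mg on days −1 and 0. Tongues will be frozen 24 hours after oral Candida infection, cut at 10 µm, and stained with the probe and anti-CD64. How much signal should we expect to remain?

**Comments.** This control equates a cell type with molecules that characterise it in other organs. Such shorthand can break down wherever different populations share those molecules. In chromatin work, a histone mark taken to signify enhancers also lies around silenced promoters, giving some proteins there the wrong address.

Here, both the cells removed and the cells stained may be misnamed. You could reject a good probe because its signal persists, or accept one that binds dendritic cells because its signal fades.

Expect much of a true macrophage signal to remain. For reasons still unknown, this schedule largely clears Langerin⁺ dendritic cells from infected tongue, leaving Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells close to control levels. Evidence is sparse, and macrophages outside that gate are untested. Please revise as follows.

1. Drop the description "macrophage-free", and add infected, isotype-treated mice.
2. Stain for Langerin alongside the probe, because tongue Langerin⁺ cells are themselves CD64-high.
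3. In companion tongues, take bead-based counts of CD11c⁺MHCII⁺ cells separated by Langerin and CD11b.
4. Assess probe binding within each subset, and use treated tissue as a negative control only for populations shown to be missing.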